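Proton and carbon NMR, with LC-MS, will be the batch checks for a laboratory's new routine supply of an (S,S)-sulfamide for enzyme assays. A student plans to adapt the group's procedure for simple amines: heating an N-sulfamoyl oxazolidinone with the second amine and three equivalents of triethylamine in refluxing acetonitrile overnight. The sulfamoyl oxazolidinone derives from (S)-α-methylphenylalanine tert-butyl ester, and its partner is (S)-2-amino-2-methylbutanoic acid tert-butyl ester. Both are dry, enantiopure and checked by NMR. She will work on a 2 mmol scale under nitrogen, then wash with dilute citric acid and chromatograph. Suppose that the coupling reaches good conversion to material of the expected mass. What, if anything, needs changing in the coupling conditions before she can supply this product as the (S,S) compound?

The first concern with a night of hot triethylamine is epimerization, since LC-MS would not distinguish a diastereomer by mass and NMR would not reveal the enantiomer. That route, however, needs a hydrogen on the stereocentre. Both of your amino esters are α,α-disubstituted, so neither has one, and neither can enolize there.

The centres could also lose configuration if a bond to them broke and re-formed. Ionizing the C–N bond would mean making a cation next to an ester and expelling a poor leaving group, which is not a credible process in mildly basic acetonitrile at about 82°C. The coupling itself happens at sulfur, whether by direct displacement or through an N-sulfonylamine, and leaves all four bonds to each stereocentre intact. The sulfur carries two equivalent oxygens, so it adds no new stereocentre.

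Could something else be hiding under the expected mass? Amine exchange could give symmetrical sulfamides, but your two amines differ, so those products have different masses. Attack at the oxazolidinone carbonyl would give an adduct 87 mass units heavier, while cyclization onto an ester would lose tert-butanol and be 74 lighter. Your planned NMR and LC-MS can distinguish all of these from the product.

Steric hindrance could make these amines much slower than the group's simple ones, but good conversion, which you are taking as given, settles that. The tert-butyl esters should tolerate both the tertiary amine and an ordinary dilute citric acid wash, and any cleavage would show in the spectra.

Nothing in the coupling conditions needs changing. The (S,S) assignment follows from your enantiopure starting materials and a reaction that leaves their stereocentres untouched, so run it as planned and supply the purified product on the existing batch checks.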